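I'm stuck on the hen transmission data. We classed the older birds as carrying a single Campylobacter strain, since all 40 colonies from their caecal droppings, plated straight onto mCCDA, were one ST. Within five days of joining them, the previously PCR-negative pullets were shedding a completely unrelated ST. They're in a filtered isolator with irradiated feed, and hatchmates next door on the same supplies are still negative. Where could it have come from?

My best bet is that it came from the older hens, which were carrying it all along, possibly in abundance. Forty matching colonies establish neither single-strain carriage nor dominance. Picks from mCCDA can all be one minority type while a common caecal type grows unpicked on the same plate, perhaps because it spreads rather than forming discrete colonies, though the mechanism is uncertain. The negative hatchmates argue against the shared supplies.

I'd consider these explanations, in order:

- Your picks missed it, whether it was abundant, rare or intermittently shed. Even a rare strain can take over quickly in an uncolonised bird. More picks won't remove picking bias, so sample each bird on several days and deep sequence porA amplicons from the droppings (for approximate proportions) and from whole plate sweeps, including confluent growth (for what is culturable).
- Your culture method selected against it. Strains differ in recovery on mCCDA, so add passive filtration onto antibiotic-free blood agar, incubated microaerobically at both 37 and 42°C. This is less likely if the pullet isolate grows equally well on both media.
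- It entered during the transfer, on gloves, crates or the entry port. Review that day's handling and compare the ST with other strains held in the building.

The quickest test is to sequence an isolate of each ST, which also shows whether porA separates them, and design a qPCR specific to the pullet strain, using the hen isolate as a negative control. Run it on any hen droppings, DNA or plate sweeps stored before mixing. A positive there essentially settles the source, whereas a positive collected now could reflect spread back from the pullets. The 40 purified isolates won't help, because picking them already discarded the diversity.

If those samples are negative, test the pullets' baseline samples too, with an inhibition control, and look harder at the transfer. If nothing was stored, try unexposed birds from the hens' source flock. Meanwhile, record the hens as "one ST detected among 40 colonies, other strains not excluded".

For the next run, freeze whole caecal droppings and sweeps in 15 to 20% glycerol at −80°C before mixing. If you need single-strain donors, inoculate confirmed negative birds with a defined isolate.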